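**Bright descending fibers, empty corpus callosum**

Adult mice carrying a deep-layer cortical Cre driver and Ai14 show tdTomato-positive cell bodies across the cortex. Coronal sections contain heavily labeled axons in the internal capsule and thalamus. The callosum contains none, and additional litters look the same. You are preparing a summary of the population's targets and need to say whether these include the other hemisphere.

**Possible causes**

Either the neurons do not cross, or the reporter fails to show the axons that do. Relatively weak labeling can reveal a dense tract and miss a dispersed one completely, so the thalamic pathway is not a sensitivity control. The opposite cortex is also hard to read because its own neurons carry the same label. More litters simply repeat both problems.

**Procedure**

1. Label one hemisphere strongly in a second color. This is the essential change. Try 200 nL of the Cre-dependent, membrane-targeted tracer AAV2-CAG-Flex-ArchT-GFP, with three to four weeks for expression.
2. Make some injections large, and record injection size beside each outcome. Small injections can miss a real projection.
3. Test several origins, such as motor, somatosensory and visual cortex. Sensory sites may give less consistent results than motor sites.
4. Collect serial sections through both the callosum and the uninjected cortex. Begin at the site mirroring the injection. Terminal branches are sometimes visible without any identifiable fiber at the midline.
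5. Make sure GFP-positive somata also contain tdTomato and sit only in the intended layer and hemisphere. Otherwise, the axons could belong to other cells.

**Reporting**

If you have only the cross, state, "We detected no callosal labeling, but this reporter can miss projections, so contralateral targets remain possible." Do not call the projection minor or absent. If the virus also shows nothing, list the areas and injection sizes examined. Support any firm claim of absence independently, for example by reconstructing single axons filled with biotinylated dextran amine.

**Cautions**

Evidence for this failure is limited, and its frequency across lines is unknown, so let the two colors in your own tissue decide. Finding crossed axons does not tell you what fraction of cells cross. The reporter remains useful for somata and dense pathways, and some of its negatives prove correct.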